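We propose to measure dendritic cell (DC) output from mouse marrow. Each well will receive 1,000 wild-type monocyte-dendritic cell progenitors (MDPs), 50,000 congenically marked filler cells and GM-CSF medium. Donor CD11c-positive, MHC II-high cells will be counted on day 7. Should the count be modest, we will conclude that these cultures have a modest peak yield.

Review: One count on a customary date made me pause, since a slow process stopped early looks unproductive. Rare phages displaying sugar-binding proteins, for instance, can enrich so gradually that the usual few selection rounds miss them. That error requires a population that lags behind the schedule. Granulocyte-monocyte progenitors are one: their mostly CD32b-positive DCs peak after the second week, so a day-7 count badly underrates them and they need three weeks.

This proposal, however, starts from MDPs, whose DCs peak by about day 7 in GM-CSF. The date suits the progenitor, and the conclusion would be fair for this medium. Feed once midway, collect by gentle pipetting on day 7, and calculate yield as live cells × donor fraction × DC fraction among donor cells.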